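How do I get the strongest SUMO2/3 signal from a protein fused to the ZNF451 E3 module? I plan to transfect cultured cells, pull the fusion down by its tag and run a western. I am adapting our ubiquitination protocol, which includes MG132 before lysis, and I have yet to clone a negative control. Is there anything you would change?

Drop the MG132. Although meant to protect conjugates, it can lower your fusion's modification, probably because SUMO2/3 gets stuck on other proteins and less is free for transfer. Labs report mixed outcomes, and targets that really are degraded may benefit, so check once with treated and untreated wells. Compare the SUMO2/3 signal divided by the tag signal in the pulldowns, and restore the drug only if it helps.

For your negative control, mutate both of the module's SUMO-interacting motifs. With just one disabled, it can still work in cells.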